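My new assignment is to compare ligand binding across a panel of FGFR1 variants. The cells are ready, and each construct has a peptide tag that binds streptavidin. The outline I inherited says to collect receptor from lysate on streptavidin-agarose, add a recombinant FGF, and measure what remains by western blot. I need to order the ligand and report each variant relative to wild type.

The order matters most, because the blot counts everything that comes off the beads. FGF1 looks like the universal choice, yet streptavidin-agarose alone can hold it strongly enough to make defective variants seem competent. I'm ordering FGF2, despite its being more basic.

Once receptor has bound for an hour at 4°C, I will wash the beads and incubate each sample with 5 µg FGF2 for a second cold hour, without heparin. An equal portion of empty resin will go through the same treatment. Next come washes in lysis buffer with 0.3% Nonidet P-40, then PBS, followed by Laemmli elution and blots for ligand and receptor.

I will calculate (sample ligand − empty-resin ligand) / captured receptor and normalize to wild type. This recipe has had little validation, so I need a blank well below wild type before running the panel, and I can adjust bead volume and washes to get there. Any claim of equal affinity must wait for a downward titration. Should IIIb variants require FGF1, I will first screen supports and blockers with ligand alone.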